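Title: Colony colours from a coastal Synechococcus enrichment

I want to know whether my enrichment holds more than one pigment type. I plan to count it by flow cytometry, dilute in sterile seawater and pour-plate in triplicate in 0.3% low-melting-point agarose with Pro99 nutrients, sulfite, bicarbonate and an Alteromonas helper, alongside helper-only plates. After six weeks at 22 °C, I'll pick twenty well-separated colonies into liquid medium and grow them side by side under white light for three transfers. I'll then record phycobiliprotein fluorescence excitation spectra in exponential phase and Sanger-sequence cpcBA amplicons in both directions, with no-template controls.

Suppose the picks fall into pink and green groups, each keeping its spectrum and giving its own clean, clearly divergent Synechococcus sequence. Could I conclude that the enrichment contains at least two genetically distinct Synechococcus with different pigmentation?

The claim on the board is that at least two kinds are present, so we need to ask whether a single kind could produce this whole set of observations.

Colour alone could certainly fool us. Synechococcus changes its pigment content with light, nitrogen supply and age, and some strains adjust their chromophores to the colour of the light. Here, though, the picks grow side by side under the same white light for three transfers and are measured in exponential phase. That should remove differences inherited from the plate. Excitation spectra also distinguish phycoerythrin-rich cells from phycocyanin-rich ones, so we would be unlikely to mistake a starved, faded culture for a green type.

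Could the sequences mislead us? A pigment mutant arising during culture would have essentially its parent's cpcBA sequence, and polymerase errors would not create clear divergence that tracks colour across separate picks. Mixed colonies or differing gene copies within one strain would tend to give overlapping traces, whereas we have clean reads in both directions. A minor passenger could escape Sanger sequencing, but it would not erase the difference between the dominant organisms. Alteromonas has neither phycobiliproteins nor cpcBA, while the helper-only plates and no-template controls cover the obvious routes for contamination.

Plating is selective, and twenty colonies could easily miss a rare type. That would matter if we wanted proportions or a complete inventory, but missing types cannot undermine a lower bound of two. Likewise, pigment genes can move between lineages, so cpcBA may not place the isolates reliably in a species tree. We only need it to show that they differ genetically, and we are not claiming that those sequence differences cause the colours.

So yes, with those results we can conclude that the enrichment contains at least two genetically distinct Synechococcus with different pigmentation. The risk of one organism masquerading as two looks very small, and I am confident we should go ahead as planned.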